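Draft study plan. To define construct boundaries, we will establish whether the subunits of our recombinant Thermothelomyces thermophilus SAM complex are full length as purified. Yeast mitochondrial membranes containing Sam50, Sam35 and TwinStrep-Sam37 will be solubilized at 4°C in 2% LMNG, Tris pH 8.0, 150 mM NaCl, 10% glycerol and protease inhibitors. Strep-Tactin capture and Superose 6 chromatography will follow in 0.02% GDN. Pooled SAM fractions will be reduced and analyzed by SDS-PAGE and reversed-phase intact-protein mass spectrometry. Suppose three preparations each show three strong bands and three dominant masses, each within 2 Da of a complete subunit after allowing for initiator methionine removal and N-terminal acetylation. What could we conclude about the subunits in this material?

The question concerns the subunits in the purified material, and there are two kinds of evidence. Three strong bands fit Sam50, Sam35 and tagged Sam37, although a gel alone could miss the loss of several terminal residues. Intact masses are much more discriminating. Removing even one glycine changes a mass by 57 Da, far outside the 2 Da agreement described.

The allowances do not make the matches suspiciously flexible. Initiator methionine removal and N-terminal acetylation are ordinary processing events in yeast, with defined mass shifts. A truncated chain with a compensating modification, or an unrelated host protein, could match one value by accident. That is not a credible explanation for three matching subunits in an affinity-purified, size-selected complex.

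Mass spectrometry can favor proteins that elute and ionize well, and a membrane barrel such as Sam50 might have been lost on the column. Here, however, its complete mass is among the dominant species. Minor fragments could still be underrepresented, but the three strong bands give no reason to suspect a large hidden population. Chains trimmed by only a few residues would generally behave enough like their parents to appear in the spectra.

A nicked subunit might remain assembled during chromatography, but its pieces would separate under reducing, denaturing analysis. Detergent adducts would add mass and would not plausibly restore exactly the expected values. Purification may have excluded damaged complexes, which limits claims about the starting membranes without weakening a claim about the pooled fractions. Agreement across three preparations also argues against one fortunate batch.

I would conclude with high confidence that the predominant forms of Sam50, Sam35 and TwinStrep-Sam37 are full length as purified, apart from the stated N-terminal processing. This does not exclude trace clipped species or show that the termini are ordered or necessary. The complete encoded sequences are the appropriate boundaries for describing this material, and no further experiment is needed to answer that question.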